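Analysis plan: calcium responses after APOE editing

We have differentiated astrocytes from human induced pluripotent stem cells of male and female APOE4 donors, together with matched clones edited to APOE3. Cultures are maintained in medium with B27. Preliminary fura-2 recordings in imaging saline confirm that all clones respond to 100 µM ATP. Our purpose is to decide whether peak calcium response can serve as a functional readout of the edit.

Every clone will be recorded both with 10% fetal bovine serum and without it before we choose an assay condition. In immortalized astrocytes, a few minutes without serum or its lipoproteins lifts APOE3 peaks to APOE4 levels, and B27 also masks the difference. Saline alone could therefore make an effective edit look inert. That evidence is limited to one pair of lines and may not transfer to our cells.

After loading, all coverslips will spend 30 minutes in serum-containing medium. They will then remain there, move to saline for five minutes, or undergo that withdrawal followed by five minutes back in serum. ATP will be delivered at 37°C in the matching bath.

The primary outcome will be the peak rise in background-subtracted F340/F380. We will test the genotype-by-bath interaction across at least three differentiations, accounting for donor and sex, since APOE effects can differ between sexes.

We will adopt serum recording if withdrawal reversibly narrows a genotype gap and a second lot confirms this. Equal peaks will be interpreted only after excluding dye saturation.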